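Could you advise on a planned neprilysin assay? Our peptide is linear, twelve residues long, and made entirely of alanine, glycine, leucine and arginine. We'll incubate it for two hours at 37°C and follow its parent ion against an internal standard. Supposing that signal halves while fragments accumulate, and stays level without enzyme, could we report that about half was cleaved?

You're using one mass to account for all surviving peptide, so I first asked whether any could survive in a form we wouldn't see. Narrow tests mistake variants for absence, as when influenza primers validated on bird strains fail on virus-rich pig swabs, probably through mismatching.

In protease assays, the variant to consider is oxidized full-length peptide. For methionine-containing Elabela it can approach half the total, and its ions must be added to the parent's because an enzyme-free control may not reproduce it.

That requires a readily oxidized residue, however. Your composition excludes methionine, cysteine and tryptophan, and none of your four amino acids oxidizes appreciably in so mild an incubation. The parent therefore represents the uncut pool. We'll monitor it as proposed, and with that outcome you could report about half cleaved.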